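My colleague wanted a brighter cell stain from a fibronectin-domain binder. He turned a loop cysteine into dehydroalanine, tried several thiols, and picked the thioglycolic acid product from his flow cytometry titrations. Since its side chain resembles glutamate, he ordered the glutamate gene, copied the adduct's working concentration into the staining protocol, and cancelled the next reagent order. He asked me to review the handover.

The handover credits the glutamate protein with performance that nobody has measured. Thiol addition leaves both configurations at the alpha carbon and might shift the loop, so the brightness could vanish in an all-L, expressed binder. How commonly that happens is unknown. Reinstate the reagent order and keep the cysteine construct. Then stain one batch of cells with parallel dilutions of the original binder, the adduct, and the glutamate mutant both with and without the full chemical treatment. Approve the replacement only if its untreated titration reproduces the adduct's.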